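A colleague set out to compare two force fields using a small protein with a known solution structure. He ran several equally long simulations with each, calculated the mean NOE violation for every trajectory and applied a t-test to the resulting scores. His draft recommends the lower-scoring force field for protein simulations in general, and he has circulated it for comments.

The recommendation goes beyond the evidence, and three revisions are needed.

First, recalculate the violations from a single ensemble per force field. The experiment averages over conformations, so trajectories that fail individually may agree with it collectively. Average r^−p over all replicate frames and raise the result to −1/p. Choose p = 3 unless the window greatly exceeds the tumbling time, when 6 applies. Subtract each bound, set negative values to zero and average over every restraint.

Second, sort the violations by size. Several large ones at one residue may reflect a wrong assignment, which can be enough to change the winner. Correct it only with justification, treat both force fields alike and show the original scores too.

Third, either restrict the claim to this protein or extend the work to dozens. Differences between proteins can exceed the force-field effect, and extra replicates cannot reveal them. An extended comparison should include J-couplings, hydrogen bonding and secondary structure, which may conflict. Analyze each with force field as a fixed effect and protein as a random effect, nesting unpooled replicates, and repeat with each protein withheld.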